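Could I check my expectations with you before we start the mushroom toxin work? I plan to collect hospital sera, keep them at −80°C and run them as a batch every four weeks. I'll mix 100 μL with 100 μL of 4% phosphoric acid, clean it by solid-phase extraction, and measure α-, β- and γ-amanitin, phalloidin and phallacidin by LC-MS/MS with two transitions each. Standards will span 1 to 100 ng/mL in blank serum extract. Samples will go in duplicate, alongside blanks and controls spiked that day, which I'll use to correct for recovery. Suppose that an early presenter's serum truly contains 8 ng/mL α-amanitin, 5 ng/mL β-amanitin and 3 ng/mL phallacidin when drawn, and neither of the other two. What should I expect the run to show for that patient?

Your freshly spiked controls cannot reveal losses in storage, so that deserves a thought. However, these are compact bicyclic peptides that resist proteases, and they will spend only about four weeks at −80°C. Even phallacidin would have to fall by two thirds to drop below your lowest standard, which is very unlikely.

This kind of extraction is usually developed on plasma or urine, and relies on the toxins remaining dissolved, being weakly protein-bound and sticking to the sorbent after acidification. Serum meets those conditions. Clotting should remove little of such polar compounds, and your serum standards and spikes cover typical suppression and extraction losses.

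The heavier isotope peak of α-amanitin can also enter the β-amanitin channel, since they differ by one mass unit. That would inflate β only if they coeluted, and they normally separate on a suitable gradient, as an injection of α alone will confirm.

You should therefore see about 8 ng/mL α-amanitin, 5 ng/mL β-amanitin and 3 ng/mL phallacidin after recovery correction, each within roughly 15–20% and with matching transition ratios. Neither γ-amanitin nor phalloidin should be detected.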